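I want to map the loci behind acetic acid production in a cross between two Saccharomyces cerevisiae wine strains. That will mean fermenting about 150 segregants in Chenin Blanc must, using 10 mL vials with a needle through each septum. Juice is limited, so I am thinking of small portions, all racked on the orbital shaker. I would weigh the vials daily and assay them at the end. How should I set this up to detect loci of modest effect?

I should start with 5 mL per vial, unshaken, at 24 °C with a 26G vent. Modest loci get lost in replicate noise, and in this system still 5 mL vials agree best, shaken 5 mL vials less well, and shaken 3 mL vials worst. I must allow for slower fermentation and different end-product levels.

Stretching the juice would be my costliest mistake. At 3 mL with shaking, acetic acid and acetaldehyde rise far beyond wine levels, so I would be mapping my trait under conditions unlike winemaking. The average weight-loss curves would give me no warning.

Since labs get differing results, the parents go first, with six vials each at 5 mL still, at 5 mL and 175 rpm, and at any smaller fill that tempts me. I will compare means, standard deviations and coefficients of variation for kinetics and both compounds. My wine benchmarks are roughly 0.2–0.6 g/L acetic acid and 20–80 mg/L acetaldehyde.

If the still vials are clearly tighter on both measures and their concentrations are reasonable, the whole cross stays off the shaker.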